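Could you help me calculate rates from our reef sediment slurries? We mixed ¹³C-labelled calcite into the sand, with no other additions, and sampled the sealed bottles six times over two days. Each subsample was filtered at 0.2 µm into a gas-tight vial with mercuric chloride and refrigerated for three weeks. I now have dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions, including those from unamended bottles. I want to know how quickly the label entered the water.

Labelled DIC can keep accumulating in a poisoned vial when surviving cells have labelled organic carbon to respire. With a labelled sugar, that would call for checking each vial against substrate loss in a frozen aliquot. Your label is a mineral, however, and filtration removed the grains. Any respiration of native organic matter in storage adds carbon at about natural abundance, leaving excess ¹³C essentially unchanged. You can use the ordinary regression.

First, calculate excess ¹³C for each vial as [DIC] × (sample ¹³C atom fraction − unamended atom fraction). Convert this to an amount per bottle, allowing for earlier withdrawals and any CO₂ in the headspace.

Next, plot those amounts against time and fit the approximately linear portion separately for each bottle. Divide each slope by the calcite's ¹³C atom fraction above background, then by the dry mass of sediment.

Report the mean and the spread among bottles as the rate at which carbon from the added calcite entered solution. Bear in mind that this can include isotope exchange as well as net dissolution.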